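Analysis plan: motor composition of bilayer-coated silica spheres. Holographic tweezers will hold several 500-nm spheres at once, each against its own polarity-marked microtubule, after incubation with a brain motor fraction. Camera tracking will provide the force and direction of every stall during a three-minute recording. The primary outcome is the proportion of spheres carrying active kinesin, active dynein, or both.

The independent trial will be the placement. Stalls within one recording probably reuse the few motors facing the microtubule, so one-way records would undercount spheres carrying both. After each recording, we will lift each sphere clear, briefly extinguish its trap so it tumbles in view, and retest it on the same microtubule. Clear stalls in each direction will establish "both." A one-motor label will require n active placements, with pⁿ + (1−p)ⁿ below 0.05, where p is the plus-ward fraction of one-way first placements. This assumes similar spheres and independent orientations.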